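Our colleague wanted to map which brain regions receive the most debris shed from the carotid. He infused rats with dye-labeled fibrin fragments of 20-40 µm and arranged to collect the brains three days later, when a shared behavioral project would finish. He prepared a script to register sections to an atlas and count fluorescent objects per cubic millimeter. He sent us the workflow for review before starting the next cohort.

A map of arrival needs brains collected immediately after infusion. Later counts reflect both arrival and survival, and small fibrin clots can disappear from rat vessels and parenchyma within a day. By day three, a heavily embolized region could look just like one that received nothing.

We recommended moving collection to the end of surgery and including a low, counted dose of non-degradable microspheres in a second color. Brains with few or no spheres should be excluded as delivery failures. Visible fibrin in the others would confirm that the dye withstands processing, and his script could then run unchanged.

Rapid loss rests on sparse evidence and may depend on how the fibrin is made. To learn how much delay is tolerable, he could add trial groups at 1, 3, 6 and 24 hours and divide their clots per sphere by the immediate value, bearing in mind that breakup raises counts.

Animals that must survive three days can supply a map of size-matched spheres, provided the immediate brains show that spheres and clots lodge in similar places.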